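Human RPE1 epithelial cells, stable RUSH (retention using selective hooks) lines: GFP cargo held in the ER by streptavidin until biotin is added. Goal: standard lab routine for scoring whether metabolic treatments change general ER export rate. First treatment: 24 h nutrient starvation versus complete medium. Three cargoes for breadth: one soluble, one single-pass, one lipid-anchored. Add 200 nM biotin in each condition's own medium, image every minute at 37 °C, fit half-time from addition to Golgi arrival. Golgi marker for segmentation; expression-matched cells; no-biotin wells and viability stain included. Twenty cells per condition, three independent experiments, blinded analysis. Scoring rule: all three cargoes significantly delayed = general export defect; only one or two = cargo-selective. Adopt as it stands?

If starvation slows ER export generally, all three cargoes should arrive late. But what else would delay all three? The clock starts when biotin goes into the dish, so the half-time includes biotin entering the cell, freeing the cargo from streptavidin, export and travel to the Golgi. The cargoes differ in topology, but they all share those first two steps.

Some explanations are already covered. Expression matching deals with cargo load, the viability stain with dying cells, and the Golgi marker with a Golgi that changes shape. The no-biotin wells will show leakage, although they say nothing about how quickly release happens.

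So is release fast enough to ignore? Usual RUSH dosing is around 40 µM, and 200 nM is two hundred times lower. A cell of two picolitres equilibrated at 200 nM holds about 240,000 biotin molecules. If the hook supplies even one micromolar of binding sites, which is plausible for an overexpressed protein, that's over a million sites to fill. There's plenty of biotin in the dish, but the cell would have to import several cell volumes' worth before released cargo stopped rebinding. At this concentration, entry should depend largely on the sodium-dependent multivitamin transporter.

That makes the treatment awkward. A day of starvation could change the transporter's abundance or the sodium gradient driving it. The two media may also differ in pantothenate, which competes for that transporter, and in background biotin, which can occupy hook sites beforehand. I can't predict the net direction, but slower uptake would delay all three cargoes with export completely normal, and your rule would call that a general defect. Faster uptake could hide a real one. Blinding and replication would faithfully reproduce either error, and any later metabolic treatment would carry the same risk.

A large excess of biotin should make release fast in both conditions, so an uptake delay would shrink while a true export delay persisted.

I wouldn't adopt it at 200 nM. Make 40 µM the routine dose and keep the rest of the design. As one precaution, check for each new treatment and its control that a severalfold higher dose no longer shortens the half-time, and apply the scoring rule only on that plateau.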